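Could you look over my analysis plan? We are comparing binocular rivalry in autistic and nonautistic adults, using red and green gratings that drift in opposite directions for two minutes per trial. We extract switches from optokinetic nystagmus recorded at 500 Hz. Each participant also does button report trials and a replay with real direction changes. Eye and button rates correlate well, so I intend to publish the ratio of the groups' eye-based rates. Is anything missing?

Your ratio will probably sit too close to one. Despite good correlations, eye-based counts can run high in slow switchers and low in fast ones.

First, fit eye rate = h × button rate + f in each group, and confirm the coefficients with replay, since button errors also flatten slopes.

If the groups' coefficients agree, calculate (M2 − f)/(M1 − f) from their mean eye rates. Otherwise the bias could go either way, so convert each mean separately with (M − f)/h before dividing.

Publish both ratios. This correction has little testing behind it, so check it on participants excluded from the fit.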